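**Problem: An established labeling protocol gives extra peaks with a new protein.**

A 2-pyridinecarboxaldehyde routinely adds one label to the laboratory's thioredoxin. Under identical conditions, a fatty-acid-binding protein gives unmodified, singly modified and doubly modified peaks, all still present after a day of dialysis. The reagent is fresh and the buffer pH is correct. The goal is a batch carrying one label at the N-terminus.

**Remedy:** Choose the reagent afresh, because selectivity and stability do not carry over between proteins. Simply isolating the singly modified species is unreliable, since an off-target adduct, possibly on a residue other than lysine, may outlast the terminal one. Such sites remain poorly characterized. Treat small aliquots with different pyridinecarboxaldehydes, a triazolecarbaldehyde and an oxazoline, and compare intact masses before and after dialysis. Where double labeling persists, map the single-label fraction by digestion and tandem MS or reject that reagent. Keep whichever leaves the most correctly positioned single label after your intended storage period.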